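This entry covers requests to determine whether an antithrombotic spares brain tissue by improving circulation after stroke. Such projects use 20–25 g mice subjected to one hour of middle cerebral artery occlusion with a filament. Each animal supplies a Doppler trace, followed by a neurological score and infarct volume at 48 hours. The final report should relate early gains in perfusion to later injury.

The trace after withdrawal reflects whatever obstruction stays behind. Bare nylon leaves little, so flow may rebound beyond four-fifths of baseline, with hardly any drug effect available to relate to injury.

1. Cut 20 mm lengths of 6-0 nylon, then heat-blunt, mark and disinfect them. Doing this later could damage the coating.
2. Dip the tips repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-dry to leave about 5 µg each. This is the decisive step, because collagen activates platelets and can leave a treatable deficit, with only about a third of flow returning.
3. Weigh a batch before and after coating, because no dip count is established. Ten filaments should gain about 50 µg.
4. Store them dry and avoid heparin, which could interfere with thrombosis.
5. Confirm a lasting deficit against equally wide bare filaments in vehicle animals. The evidence is preliminary, and cerebral thrombi are inferred.
6. Exclude perforations and failed occlusions, but retain animals whose only problem is poor reflow, since that is the outcome.
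7. Compare flow gains with neurological scores and swelling-corrected infarcts, because better perfusion alone does not establish protection.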